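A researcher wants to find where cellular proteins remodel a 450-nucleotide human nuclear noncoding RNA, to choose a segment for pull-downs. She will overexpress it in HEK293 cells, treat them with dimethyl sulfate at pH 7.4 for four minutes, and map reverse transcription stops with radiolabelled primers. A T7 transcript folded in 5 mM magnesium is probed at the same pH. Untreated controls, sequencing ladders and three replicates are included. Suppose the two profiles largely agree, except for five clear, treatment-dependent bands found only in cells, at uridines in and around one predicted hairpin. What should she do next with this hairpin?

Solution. Begin with the chemistry. At pH 7.4, dimethyl sulfate produces reverse transcription stops mainly by methylating adenine N1 and cytosine N3. Uridine N3 is largely protonated and reacts poorly even when unpaired. A protein that merely opened this hairpin should therefore expose its adenines and cytosines, so five strong bands confined to uridines need another explanation.

Could the bands be misassigned? Reverse transcriptase stops one nucleotide before a methylated base, but the sequencing ladders allow for that offset, and a register error would also displace the bands shared by both profiles. Nuclease cuts or structural pauses are similarly unlikely, because they should appear in untreated controls. Three replicates argue against a stray gel artefact.

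Could the cellular environment activate uridine? A generally higher pH would affect exposed uridines throughout the molecule, whereas these cluster. A bound protein might favour deprotonation locally, which remains possible, although five sites is a lot to ask of it.

The explanation that survives best is that the two RNAs differ covalently. The T7 transcript contains only ordinary nucleotides, while the cellular RNA has met modifying enzymes. Pseudouridine is common in nuclear noncoding RNAs, reads as uridine on a ladder, and causes little stopping by itself. It also has an additional ring nitrogen available for methylation and different ionisation behaviour, so it could plausibly give treatment-dependent stops, although laboratories differ on whether it does. The comparison thus changes both protein occupancy and RNA chemistry, and a pull-down with synthetic hairpin could chase a difference that needs no bound partner.

Before choosing this segment, she should extract RNA from the same overexpressing cells, remove the protein, refold it in the transcript's buffer and probe it alongside the transcript. Persistent bands would point to modification, with CMC mapping then testing for pseudouridine. Their disappearance would support a dependence on the cellular setting and justify the pull-down. Modification is the likelier reading, though its identity is uncertain, and these bands alone do not establish remodelling.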